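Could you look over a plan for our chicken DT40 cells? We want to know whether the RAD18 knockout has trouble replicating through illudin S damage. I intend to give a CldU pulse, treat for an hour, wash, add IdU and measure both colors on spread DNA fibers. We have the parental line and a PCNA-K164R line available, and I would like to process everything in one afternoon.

Make room for a second labeling time. In one SV40-transformed human fibroblast line, PCNA-K164R tracks are barely shortened directly after illudin S. Three hours after washout they are significantly shortened, while wild-type tracks are not. Your knockout could likewise pass for normal if labeled at once, although DT40 timing needs its own test.

1. Set up parental and K164R cells, each with drug and vehicle.
2. Give 25 µM CldU for 30 min, then illudin S for 1 h. Start from the fibroblast dose of 50 ng/ml.
3. Wash and split each culture. Give one half 250 µM IdU for 30 min immediately, and the other half the same pulse after 3 h in drug-free medium.
4. Compare IdU with CldU lengths, accepting tracks that do not touch.

If drug-dependent shortening distinguishes K164R from parental cells clearly and equally at both times, you may omit the wait, but repeat a normal-looking RAD18 result with it. Otherwise, run the knockout with the 3 h wait, and accept a negative only when K164R shortens alongside it.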